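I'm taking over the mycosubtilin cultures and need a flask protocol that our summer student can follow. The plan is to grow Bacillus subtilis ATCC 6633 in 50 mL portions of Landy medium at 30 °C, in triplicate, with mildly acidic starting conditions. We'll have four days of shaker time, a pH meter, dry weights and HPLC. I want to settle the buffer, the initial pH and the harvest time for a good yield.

The buffer is the big decision. MES looks right from a pKa table, yet at 100 mM and a starting pH of 6.5 it forfeits roughly five sixths of the mycosubtilin I'd get with MOPS. The reagent is inhibitory even at unchanging pH, so its slightly tighter buffering is no reason to choose it.

First, I'll make the medium with 100 mM MOPS and no MES. At 20.9 g/L, a 200 mL batch needs 4.18 g of the free acid.

Second, I'll set the pH to 6.5, since 7.0 gives less product. I must tell the student that drift approaching one unit is normal. If we try other starting values, they all get MOPS, with pH followed closely near 6, where it buffers poorly. Putting MES in just the acidic flasks could make acidity look harmful.

Third, we'll sample daily through 96 hours for pH, biomass and each lipopeptide separately. In this medium, mycosubtilin persists through stationary phase, whereas it declines along with biomass in MES, without buffer, or in MOPS started at 7.0. Surfactin takes off after about two days and can overtake it, so I'll pick a harvest that balances titer against the surfactin we'd have to remove. I won't treat low surfactin as a sign of inhibition, since unbuffered cultures make little too.

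What if we later change strain or medium, or someone wants to use another lot of MES? The penalty's reach isn't settled. I'd run replicates with 100 mM MES, 100 mM MOPS and no buffer, all from pH 6.5, taking the same measurements for at least 72 hours. MES would have to match or beat both in peak titer and product per biomass, or I'd take the better alternative. Investigating the cause of any loss would require pH-controlled cultures with and without it.

For this summer, I'm writing 100 mM MOPS at pH 6.5 into the protocol.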